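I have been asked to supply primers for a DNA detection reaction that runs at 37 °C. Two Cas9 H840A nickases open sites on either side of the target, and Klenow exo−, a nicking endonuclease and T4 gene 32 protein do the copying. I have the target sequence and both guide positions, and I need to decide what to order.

A quick design matching only the exposed flaps could copy linearly and never go exponential. Klenow apparently cannot push the far Cas9 off, so each first strand stops short of the other flap. The second primer can then hold on only by its 3′ overhang, the portion reaching between the Cas9 sites, and gene 32 protein loosens that hold. I will extend each primer inward until the overhang alone has a nearest-neighbor Tm above 50 °C, probably 15–25 bases. That cutoff is empirical. The 16 flap-binding bases need little tuning.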